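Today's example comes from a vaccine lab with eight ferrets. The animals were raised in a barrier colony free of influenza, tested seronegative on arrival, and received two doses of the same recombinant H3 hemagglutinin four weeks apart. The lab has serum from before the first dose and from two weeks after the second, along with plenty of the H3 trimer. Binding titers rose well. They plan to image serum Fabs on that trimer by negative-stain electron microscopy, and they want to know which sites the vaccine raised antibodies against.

Before we accept that one trimer is enough, we should ask what these immune systems have seen before. In a subject primed by an older strain, a vaccine can recall memory B cells that bind it weakly, because the many receptors on a cell hold on together. A lone Fab has no such help, and it may fall off the vaccine antigen during purification. For that subject, we would also map both bleeds on older strains.

But these ferrets grew up free of influenza, and both doses contained the same protein. The antigen that primed them is the one going on the grid. There is no older strain for their antibodies to prefer, so the lab's plan is right.

First, purify IgG from both bleeds of each animal and digest it with papain. The early bleed serves as your background control.

Second, incubate about 500 micrograms of each Fab/Fc digest with 10 micrograms of the vaccine trimer for 16 to 20 hours at room temperature.

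Third, separate the complexes from free Fab by size exclusion, and stain promptly at about 20 micrograms per milliliter. Keep the delay equal across samples, since Fabs continue to dissociate while you wait.

Fourth, collect 100,000 to 400,000 particles per complex. Use side views to estimate how many Fabs each trimer carries, and use three-dimensional classification to separate neighboring epitopes.

Finally, compare the two bleeds for each ferret and list the sites that appeared after vaccination.

When you write this up, remember that particle counts reflect affinity as well as abundance, so you cannot call them titers. Rare or weak antibodies can escape any such map, so describe an empty site as undetected. With those ordinary cautions, the vaccine trimer answers the question.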